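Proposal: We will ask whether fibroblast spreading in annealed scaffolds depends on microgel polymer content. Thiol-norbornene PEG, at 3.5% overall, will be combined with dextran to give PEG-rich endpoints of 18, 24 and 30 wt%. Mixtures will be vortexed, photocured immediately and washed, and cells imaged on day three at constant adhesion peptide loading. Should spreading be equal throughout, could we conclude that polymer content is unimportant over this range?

Review: The independent variable is read from a chart of settled compositions, while the material is set just after violent agitation. A process that allows no time for recovery can trap something nearer the bulk average than the chart predicts.

All three groups have the same average, 3.5% PEG, and should yield similar pellets. Equal spreading could therefore mean only that the cells were offered much the same polymer content three times. A real dependence would be missed.

For microgels made this way, overall PEG predicts pellet polymer content, about linearly, and the endpoint does not. Partial blending of the phases is the probable explanation. Please redesign around 2.2, 3.5 and 5.3% PEG, all well within the two-phase region, and verify the contrast by thermogravimetry of washed, swollen, identically packed pellets. Cells may also respond to stiffness, which tends to rise with overall PEG and fall as the ratio of dextran-rich to PEG-rich volume grows. Keep a series varying dextran at fixed PEG to separate these effects, and confirm the trends by scaffold rheology before seeding.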